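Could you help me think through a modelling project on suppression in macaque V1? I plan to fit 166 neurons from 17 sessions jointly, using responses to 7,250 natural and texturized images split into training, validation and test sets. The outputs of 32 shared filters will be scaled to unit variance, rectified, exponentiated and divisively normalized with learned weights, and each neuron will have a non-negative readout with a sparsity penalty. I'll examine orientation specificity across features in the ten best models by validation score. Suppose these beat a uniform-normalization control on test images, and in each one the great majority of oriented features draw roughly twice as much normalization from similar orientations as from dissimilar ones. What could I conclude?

Let's start with where normalization measurements come from: single neurons tested with gratings. There, each unit analysed is a real cell, and the competing inputs have matched contrast. We are using learned features and natural images, so we should check both properties.

First, a feature need not matter to any neuron. With sparse readouts, some of our 32 could be barely used, and counting them equally could skew the picture. But to reverse the result, the few nonspecific features would have to carry most of the oriented readout in all ten models. Barely used features have little pressure to learn the same twofold preference repeatedly, and they couldn't explain better test predictions than uniform normalization. Non-negative readouts also prevent features from cancelling by subtraction. Weighting features by their readout contribution should therefore change little.

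Second, could similar orientations supply more input simply because their signals are larger or more correlated? Unit-variance scaling largely removes arbitrary differences in size. Image correlations remain, but the uniform control sees those too, so its poorer performance indicates that unequal weights capture something useful.

We can conclude that these V1 responses are better described by orientation-specific than uniform divisive normalization, with most oriented features drawing about twice as much from similar orientations, and that this very likely characterises the recorded population. The ten fits show stability on one dataset. We should present the ratio as a property of the fitted model, without claiming that it holds for every neuron or identifies a circuit.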